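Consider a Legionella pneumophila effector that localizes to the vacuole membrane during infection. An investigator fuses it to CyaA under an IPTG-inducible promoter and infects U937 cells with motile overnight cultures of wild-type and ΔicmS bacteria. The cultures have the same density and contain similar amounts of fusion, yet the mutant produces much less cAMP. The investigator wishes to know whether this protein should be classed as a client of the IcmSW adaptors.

These data cannot settle the question. In bacteria lacking IcmS, entry into stationary phase triggers degradation of the coupling protein DotL by ClpAP. The resulting export defect extends to adaptor-independent substrates. Cultures of identical age therefore differ in their secretion machinery.

The remedy is to assay before this difference develops, which is possible because Dot/Icm is active during exponential growth. Locate the onset of DotL loss by immunoblotting equal cell amounts at hourly intervals. In fresh cultures, add IPTG in early exponential phase and allow roughly 2.5 hours, a practical interval that has not been shown to be optimal. Harvest in late exponential phase, while density is climbing and both strains contain equal DotL. If induction would run past that point, begin it sooner.

Centrifuge equal numbers of washed bacteria onto the monolayers and determine cAMP after one hour. Subtract the signal of a secretion-deficient strain from each value, then divide mutant by wild type. A low ratio supports dependence provided that fusion levels are comparable, the independent control RalF scores near one, and the dependent control SdeA scores far lower.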